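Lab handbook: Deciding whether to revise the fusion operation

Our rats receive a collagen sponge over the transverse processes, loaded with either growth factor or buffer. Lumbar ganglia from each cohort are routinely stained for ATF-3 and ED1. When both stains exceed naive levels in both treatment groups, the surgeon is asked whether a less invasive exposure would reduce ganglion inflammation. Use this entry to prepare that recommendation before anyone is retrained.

1. Add rats that undergo the identical exposure with nothing implanted. Buffer-soaked collagen can draw macrophages into neural tissue it probably never touches, so buffer controls cannot tell you what the operation does by itself.

2. Collect tissue around days 1, 3 and 7, because injury signals precede macrophage accumulation.

3. Count ED1-positive cells per area in ganglion and spinal nerve. Bulk CD68 mRNA can miss a difference.

4. For each stain, calculate surgery alone minus naive, buffer sponge minus surgery alone, and loaded sponge minus buffer sponge. These estimate the contributions of operation, implant and drug.

5. Judge the stains separately. Surgery alone can induce just as much ATF-3 while recruiting fewer macrophages.

6. Base retraining on the first difference. If most macrophages come with the implant, gentler dissection may remove few of them.

7. Before changing materials instead, check whether the cells coincide with pain or inflammatory gene expression, since they may serve resorption or repair.

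Evidence for this effect is limited, so measure it with our own sponge and buffer.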